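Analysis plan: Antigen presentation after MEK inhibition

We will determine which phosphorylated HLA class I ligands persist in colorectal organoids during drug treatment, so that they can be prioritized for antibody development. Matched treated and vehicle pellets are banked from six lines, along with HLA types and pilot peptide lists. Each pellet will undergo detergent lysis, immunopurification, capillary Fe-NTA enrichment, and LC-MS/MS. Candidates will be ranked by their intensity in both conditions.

A peptide's intensity depends on both how much survives cleanup and what enters the electrospray with it. C18 can discard hydrophilic peptides yet retain suppressing polymers and detergents, making a persistent ligand appear absent. We will therefore clean samples by hydrophilic interaction chromatography (HILIC).

Lysis buffer will be EDTA-free and contain 100 U/mL Benzonase with 2 mM MgCl₂ to prevent blockage by DNA. Immunopurified peptides will receive phosphopeptide standards, be dried, and be taken up in 10 µL of 200 mM ammonium formate followed by 90 µL acetonitrile. They will be bound to conditioned polyhydroxyethyl aspartamide tips, washed with 90% acetonitrile/20 mM ammonium formate (pH 3), and recovered in two 100 µL portions of 50% acetonitrile/0.2% acetic acid.

Thoroughly dried eluates will receive two 15-minute treatments with anhydrous 3 M methanolic HCl in a hood, since longer exposure promotes side products. Searches will include +14.0157 Da on Asp, Glu, and C-termini.

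Because support for this cleanup is limited, we will first compare it with C18 on one split sample. Ranking will proceed only where standard recovery is similar between conditions.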